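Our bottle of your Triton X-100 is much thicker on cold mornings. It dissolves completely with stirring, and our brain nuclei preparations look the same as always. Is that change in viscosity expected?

Yes, that is expected. Triton X-100 is viscous even at room temperature and thickens considerably as it cools. In a really cold room it can also turn cloudy or partly gel, which reverses on warming. Since yours dissolves completely and your nuclei look the same, you can keep using it.

For easier dispensing, stand the closed bottle in water at about 30 to 37 °C until it flows freely, then swirl it. Cold Triton clings to pipette tips, so it is easy to deliver too little. Weighing it avoids this, at about 1.07 g per ml. For a convenient 10% (v/v) stock, dissolve 10.7 g in water or buffer and make it up to 100 ml. That pipettes easily whatever the weather.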